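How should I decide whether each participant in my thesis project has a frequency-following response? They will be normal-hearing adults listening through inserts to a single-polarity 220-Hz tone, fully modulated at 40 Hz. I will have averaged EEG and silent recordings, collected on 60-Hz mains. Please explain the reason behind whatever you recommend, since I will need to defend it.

Testing only the carrier is usual, but it misses the occasional healthy listener who passes only at the 260-Hz upper sideband. Evidence is slim and the cause unknown. Such listeners may encode the sideband more strongly, or the detection test may produce the pattern.

Your tone contains both frequencies, so test both, omitting the 180-Hz sideband as a mains harmonic. Tighten the combined rule if separate, matched silence exceeds your intended false-positive rate, and reject peaks that survive tube clamping. Then count either 220 or 260 Hz, reporting which passed.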